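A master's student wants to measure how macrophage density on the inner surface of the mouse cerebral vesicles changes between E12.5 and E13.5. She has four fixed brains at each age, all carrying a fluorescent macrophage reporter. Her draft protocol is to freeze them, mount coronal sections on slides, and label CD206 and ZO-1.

**Why might her protocol misstate the change?**

These macrophages cling to an open surface. Cryosection processing dislodges them despite the slide, so density reads low and formerly attached cells seem to float. She cannot assume equal losses at both ages.

**What should she do instead?**

She should set each unopened brain in agarose and slice it at about 500 µm on a vibratome. Crucially, she must then embed every slice a second time, before unnecessary rinses, to cover the newly exposed surface. She drops agarose on gently, applies a coverslip, and removes it after setting. She stains the encased slice and counts attached cells per ZO-1 surface area in evenly labeled confocal planes clear of both cuts.

**How can she tell whether to trust the counts?**

Support for the technique rests on few animals, so she should confirm at each age that reporter cells keep their positions through staining. Clumps, bare stretches and cells on the glass suggest displacement. Careful staging also matters, since true density falls steeply over this day.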